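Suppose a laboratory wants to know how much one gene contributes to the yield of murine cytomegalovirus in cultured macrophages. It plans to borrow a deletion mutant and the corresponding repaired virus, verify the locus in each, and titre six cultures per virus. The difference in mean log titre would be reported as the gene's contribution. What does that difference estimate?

Each culture receives an entire viral genome. Assume, for simplicity, that genetic effects add on the log scale. Then

D = E + (Bm − Br) + e,

where D is the observed difference, E is the edit's effect, Bm and Br are the effects of the mutant and repaired backgrounds, and e is sampling error.

Replication shrinks only e, and verifying the locus says nothing about Bm − Br. Shared variants cancel, whereas unshared ones may contribute. Some supplied HSV-1 17syn+ pairs differ by about a dozen protein-altering mutations outside the target. That number may not carry over to a mouse virus, but it is a reason to check.

To justify dropping the background term, sequence both assayed stocks in full and align them to one reference. List unshared variants, including large deletions and foreign sequence, with frequency calculated as supporting reads over total reads at the site. When essentially all near-fixed variants outside the edit are shared, D estimates E. Independent, sequenced mutants offer another route, because they share E but are unlikely to share accidental changes.

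Report D as a difference between stocks until matching genomes or independent mutants justify assigning it to the gene.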